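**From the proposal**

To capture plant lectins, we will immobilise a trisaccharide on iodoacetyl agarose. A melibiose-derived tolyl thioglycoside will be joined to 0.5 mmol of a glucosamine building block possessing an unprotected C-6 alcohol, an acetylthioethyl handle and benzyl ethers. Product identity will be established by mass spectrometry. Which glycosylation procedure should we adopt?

**Reviewer's comment**

A handle meant for a later step has to sit through this one, and it contains the very atom that the activation chemistry targets. Groups carried along like that can react prematurely whenever they share a solution with live reagent.

Here the thioglycoside promoter would probably attack the handle's thioester, costing you the building block and leaving little to immobilise.

Adding NIS/TfOH or p-TolSCl/AgOTf to both partners together can fail almost completely with a thioester present. Adopt donor preactivation, which can reach about 70%. Give the donor alone 3 equivalents of AgOTf and no more than 1.0 of p-TolSCl at −78 °C. Wait until TLC shows none remaining, add 0.9 equivalent of acceptor, and allow an hour to reach −20 °C. Start with a small portion, and confirm by mass and NMR that the product retains its S-acetyl group.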